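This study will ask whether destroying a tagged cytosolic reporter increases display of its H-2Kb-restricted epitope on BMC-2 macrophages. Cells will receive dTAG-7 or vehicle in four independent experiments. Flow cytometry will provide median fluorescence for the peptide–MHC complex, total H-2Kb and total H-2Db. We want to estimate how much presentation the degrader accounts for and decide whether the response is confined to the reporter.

An estimate expressed per unit of H-2Kb would be too small, and requiring constant H-2Kb could reject a specific response. Degrading a model antigen in these cells raises total H-2Kb itself, while H-2Db holds steady.

**Sampling.** We will compare 1 µM dTAG-7 with 0.1% DMSO at 0.5, 2, 6 and 30 hours in tagged-reporter, untagged-reporter and parental cells, staining separately for each marker. Two hours will be primary, since the complex peaks about then and slowly subsides.

**Primary outcome.** After subtracting stained parental fluorescence from the complex signal, we will calculate 100 × (1 − untreated/treated) for each experiment, without normalization.

**Secondary outcome.** The change in total H-2Kb will be reported independently and will not count against specificity.

**Interpretation.** Increased totals in parental cells will prompt a search for a broader drug effect. Increases in both allotypes confined to expressing cells will prompt examination of additional reporter peptides or consequences of reporter loss. We will call the response specific if the complex rises while H-2Db, parental totals, and the untagged reporter's abundance and presentation stay unchanged.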